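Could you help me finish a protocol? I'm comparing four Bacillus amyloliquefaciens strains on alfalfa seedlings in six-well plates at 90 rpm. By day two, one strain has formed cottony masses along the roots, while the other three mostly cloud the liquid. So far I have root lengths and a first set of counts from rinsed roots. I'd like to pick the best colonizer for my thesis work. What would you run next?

A root count comes from whichever cells stay attached through rinsing and then form colonies. Cottony biofilm can largely break away at the first stage, so your count may shortchange that strain. Rinsing until the cotton disappears would make matters worse.

Set up twelve seedlings per strain, plus some to photograph on either side of the rinse. At 48 hours, dip them all slowly twice. Count six directly. Use the other six as living inocula, putting each in a fresh well with one sterile seedling. Shake for another 48 hours, then dip and count the new roots. Fragments that escape your first count may be good at starting these populations.

For counting, vortex roots with glass sand in 1 mL of saline for five minutes, verify dispersal microscopically, and plate dilutions. Compare mean log colony-forming units per millimeter within each assay. Should the winners differ and your photos show considerable loss, prefer the winner on new roots.

The evidence covers only one Bacillus lineage in liquid, so check your choice in pots before extending it to soil.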